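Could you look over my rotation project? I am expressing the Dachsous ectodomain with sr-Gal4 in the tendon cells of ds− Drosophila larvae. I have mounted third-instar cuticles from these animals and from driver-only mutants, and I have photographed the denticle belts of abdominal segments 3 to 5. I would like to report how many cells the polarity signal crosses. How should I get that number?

Most people would report the farthest row that differs between your groups, but distant rows can shift even when Dachsous cannot signal, making one cell look like two.

Drive the identical construct in ft− larvae, which lack its binding partner, Fat. Raise driver-only ft− larvae too, because the two mutants start with different patterns. Score each row blind as (anterior − posterior)/all denticles, then calculate (expressing ds− minus its baseline) − (expressing ft− minus its baseline). Report the farthest distance where the confidence interval across larvae supports a remaining shift toward the tendon, provided the intervening cells also respond.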